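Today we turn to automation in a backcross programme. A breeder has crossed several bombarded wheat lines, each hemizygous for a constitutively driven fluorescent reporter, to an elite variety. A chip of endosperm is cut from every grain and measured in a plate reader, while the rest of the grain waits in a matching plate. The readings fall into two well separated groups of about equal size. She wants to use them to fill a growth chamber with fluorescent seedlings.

Ask yourselves what was in the well. However precise the reader is, it measured endosperm, and an insert that works there can be silent in the seedling, constitutive promoter or not. Her 1:1 split is what one expressing locus should give in a backcross, yet she could get that same split from a family whose seedlings are all dark.

She needs a pilot plate for every event. She should germinate the stored halves from both high and low wells, keep their positions, and score the seedlings. Her expected yield is the number of high readings in the full batch multiplied by the proportion of high pilot wells that gave a fluorescent seedling. If n high wells give no failures, the 95% upper limit on the failure rate is about 3/n, so it takes sixty to bring that down to 5%.

Couldn't she just allow a tenth extra? That is only a loose average, uncertain for mature grain, and the losses cluster in particular events. She should keep several events and check each seedling before it enters the chamber.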